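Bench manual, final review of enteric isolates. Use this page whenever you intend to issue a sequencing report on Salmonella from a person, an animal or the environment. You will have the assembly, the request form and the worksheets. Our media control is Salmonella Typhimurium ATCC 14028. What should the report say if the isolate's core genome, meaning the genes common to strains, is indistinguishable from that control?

1. Enter "source unresolved" and link no cases on similarity alone. In this lineage, field isolates without known laboratory ties often match stocks exactly, so identity proves neither contamination nor laboratory exposure.
2. Ask all handling laboratories whether they hold the strain and used it concurrently, because some matches are contamination. Record exposure to laboratories, biological waste, food and animals.
3. Remove contaminating DNA and compare genes of at least 300 base pairs with the reference. Engineered transposons indicate laboratory origin. New natural plasmids or prophages suggest time outside, although stocks occasionally acquire them. Finding neither is usual and uninformative.
4. Have fresh or untouched material cultured in a laboratory without the strain, because resequencing cannot exclude earlier contamination.
5. If sequencing confirms regrowth, accept the finding and investigate every exposure. If nothing regrows and the control was handled alongside, suspect contamination and audit the batch. Otherwise leave the source open, since shedding may have ended.
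6. Keep symptomatic, culture-positive patients as provisional cases unless independent evidence indicates contamination.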